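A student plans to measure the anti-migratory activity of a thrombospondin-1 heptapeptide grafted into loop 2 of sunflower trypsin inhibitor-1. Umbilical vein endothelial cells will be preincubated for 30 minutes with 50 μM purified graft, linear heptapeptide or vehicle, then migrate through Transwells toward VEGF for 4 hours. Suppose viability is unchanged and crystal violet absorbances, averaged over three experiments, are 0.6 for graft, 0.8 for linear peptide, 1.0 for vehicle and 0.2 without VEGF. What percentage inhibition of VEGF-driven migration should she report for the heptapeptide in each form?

Follow one endothelial cell through the assay. It meets a high concentration of peptide for half an hour, settles on the membrane, attaches, and crawls toward VEGF. Four hours is too short for division to add much signal, and viability is unchanged, so the stained cells should mainly reflect how many crossed. Some cross without VEGF, and that 0.2 must be subtracted from every group.

Could the cell be responding to the scaffold? A loop 2 graft keeps the trypsin-binding loop, so it may still inhibit serine proteases. To explain the graft's advantage, that activity would have to block a quarter of VEGF-driven migration by itself. This seems unlikely, because a cell squeezing through open pores has no thick matrix to digest and relies mainly on adhesion and its cytoskeleton. The linear peptide also works without any scaffold. Ungrafted inhibitor at 50 μM would be a useful confirmation, but it would not change the arithmetic.

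The VEGF-driven signal is 1.0 − 0.2 = 0.8. The graft leaves 0.4 of this and the linear peptide leaves 0.6. She should report 50% inhibition for the grafted heptapeptide and 25% for the linear form, both at 50 μM.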